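A microbiologist would naturally assume that a clean zone around an antibiotic disk, read the next morning, holds no survivors. Yet with meropenem and bacteria making OXA-48-like enzymes, which degrade it, colonies can emerge there on the second day. Any test timed for vigorous cases risks recording slow ones as incapable.

**Exercise**

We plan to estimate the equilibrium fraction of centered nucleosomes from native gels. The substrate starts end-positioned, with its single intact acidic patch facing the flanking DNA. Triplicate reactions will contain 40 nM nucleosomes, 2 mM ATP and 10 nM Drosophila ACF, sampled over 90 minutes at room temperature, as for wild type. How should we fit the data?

**Solution**

The sampling window is inherited from the normal substrate, and no fit can recover a process too slow to register within it. Ninety minutes is our morning plate reading, and nucleosomes leaving the center for the far end are our late colonies. A rising exponential might fit beautifully while overestimating the final centered fraction.

When ACF is limiting, this substrate lingers at the center and moves on overnight or over days, probably owing to slow equilibration. Collect more data before fitting:

- Extend sampling to 4, 17, 48 and 90 hours.
- Run 100 nM ACF in parallel to preview the destination.
- Plot centered, end-positioned and free DNA as fractions of each lane, expecting the centered fraction to rise and fall.
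- Quote an equilibrium value only if late times several-fold apart agree and resemble the excess-enzyme reaction.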